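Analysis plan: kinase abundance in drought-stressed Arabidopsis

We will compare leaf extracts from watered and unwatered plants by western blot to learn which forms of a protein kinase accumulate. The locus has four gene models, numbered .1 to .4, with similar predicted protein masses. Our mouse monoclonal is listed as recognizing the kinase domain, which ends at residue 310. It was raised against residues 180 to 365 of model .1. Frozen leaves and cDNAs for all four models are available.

The immunogen runs 55 residues past the kinase domain. If splicing alters that stretch, possession of the domain will not guarantee detection, and a switch between isoforms could look like a loss of protein. We will therefore establish antibody coverage before quantifying bands.

1. We will translate the cDNAs and treat models encoding identical proteins as one group, since no blot can distinguish them.
2. We will align each group with all of residues 180 to 365, recording shared segments, including partly shared tails. Complete matches will count as expected positives and incomplete matches as unresolved.
3. We will express each distinct protein with a tag in protoplasts, alongside an empty-vector sample, and probe one membrane with the monoclonal and rabbit anti-tag in separate fluorescence channels. A band with only tag signal will identify an unrecognized protein.
4. We will provisionally place the epitope in the segment common to all reactive proteins and missing from the rest.

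Drought effects will be reported for the recognized groups only, and pooled where their bands overlap.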